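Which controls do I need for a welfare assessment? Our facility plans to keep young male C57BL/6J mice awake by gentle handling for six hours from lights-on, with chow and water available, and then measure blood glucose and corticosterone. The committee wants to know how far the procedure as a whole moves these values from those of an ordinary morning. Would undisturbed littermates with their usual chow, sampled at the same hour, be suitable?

Yes. Extra controls matter when you attribute a change to lost sleep itself. Handled mice can finish about 5% lighter than usual while eating little extra, although labs differ and intake can more than double. For that claim, you would check intake and weight first, then equalize food if eating rose, or try sleeping controls fasted to the same weight loss if weight fell.

Your committee, however, is asking about the whole procedure, so any change in feeding or weight belongs in the answer. Use your freely fed, undisturbed littermates as planned.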